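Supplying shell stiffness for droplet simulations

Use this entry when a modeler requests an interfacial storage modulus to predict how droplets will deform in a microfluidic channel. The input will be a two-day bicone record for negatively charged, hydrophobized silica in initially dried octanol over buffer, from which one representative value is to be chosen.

1. Do not take the final reading. This silica settles and the modulus keeps rising past two days, so late values may reflect sediment.
2. Stand the dispersion over buffer for two days, matching the cell's material and oil depth, because plastic tubes can hide settling.
3. Log haze, deposit and supernatant concentration. Keep only moduli preceding the first change, since later ones are ambiguous.
4. Compare pendant drop tension with a particle-free blank, because stiffness alone cannot establish adsorption.
5. If adsorption is supported, supply the early modulus with its age. Otherwise, withhold it as a shell parameter.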